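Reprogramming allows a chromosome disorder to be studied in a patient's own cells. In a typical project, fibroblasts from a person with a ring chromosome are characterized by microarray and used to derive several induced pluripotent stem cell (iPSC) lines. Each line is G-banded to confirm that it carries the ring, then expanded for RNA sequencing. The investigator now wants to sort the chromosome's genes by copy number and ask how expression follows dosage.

The array describes the fibroblasts, whereas the RNA comes from cells many divisions later. Sister chromatid exchange can make rings dicentric or interlocked, so they break, gain segments or vanish, even if the fibroblasts were stable. Banding resolves their contents poorly, and a ring in every metaphase can conceal extensive losses.

Measure every line as follows.

1. Extract DNA and RNA from the same early-passage harvest. This matters most.
2. Run a copy-number array with SNP probes and compare it with the donor's.
3. Convert each segment's log2 ratio L to mean copy number, C = 2 × 2^L, calibrating noise and compression against regions of known dosage.
4. Assign one or two copies only where C fits within noise. Exclude intermediate values or model them continuously, and flag gains.
5. Check for two copies with chromosome-wide homozygosity, which indicates that a duplicated normal homologue has replaced the ring. Screen for trisomies too.

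If metaphase counts disagree, trust the matched array for bulk dosage. Evidence is too thin to predict which lines will change, but donor breakpoints remain usable wherever matched DNA confirms them.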